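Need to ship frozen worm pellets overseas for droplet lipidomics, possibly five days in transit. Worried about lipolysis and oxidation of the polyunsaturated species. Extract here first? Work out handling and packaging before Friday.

I'd extract here, since lipases can reactivate if pellets thaw. If the lab wants isolated droplets, float them first, as freezing damages them.

- Wash the worms, homogenize cold and extract promptly with 2:1 chloroform:methanol containing 0.01% BHT. Add internal standards agreed with the receiving lab, and include a blank.
- Dry under nitrogen in glass vials, flush with argon or nitrogen, close with PTFE-lined caps and store at -80°C.
- Ship Monday in a thick, vented foam box with 15 to 20 kg of dry ice (UN1845), using a courier that replenishes it. Confirm customs paperwork now.

If you can't extract by Friday, snap-frozen pellets are fine provided they stay on dry ice, though they may need an import permit. Either way, keep duplicates at home.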